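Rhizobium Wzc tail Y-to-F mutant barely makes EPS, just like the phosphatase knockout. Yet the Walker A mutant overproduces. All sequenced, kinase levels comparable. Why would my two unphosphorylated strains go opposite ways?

Most likely your Y-to-F mutant is behaving like phosphorylated Wzc. The Walker A mutant keeps its tyrosines, whereas Y-to-F removes hydroxyls that help the tail dock in the neighbouring subunit. Phosphorylation can break the same contact, which would explain the match with your phosphatase knockout. So take the direction from the strains with intact tails, which both say that phosphorylation inhibits EPS. The structural explanation is less certain, so I'd test these in order:

- Phenylalanine may disrupt the tail, or stall an enzyme that still binds ATP. Make the Walker A plus Y-to-F double. Low EPS suggests the tyrosines themselves matter, while high EPS means the defect needs a working ATP site.
- The Walker A mutant may retain some phosphorylation, through residual activity or another kinase. Run an anti-phosphotyrosine blot on membranes prepared with orthovanadate, using Y-to-F as the negative control. Deleting the phosphatase in the Walker A background should amplify any signal. If the phosphatase only reverses Wzc activity, that double should still overproduce.
- Chain length may be distorting yields, since short chains escape ethanol precipitation and long ones can pellet with cells. Measure carbohydrate in both washed cells and supernatant dialysed at 3.5 kDa, normalised to cell protein, and compare sizes by SEC.

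Do the blot first, as it needs no new strains. If things remain ambiguous, restore the wild-type allele in both mutants to exclude outside mutations, then add back tail tyrosines individually. To test assembly directly, compare purified kinase domains by SEC with light scattering, including phosphatase-treated wild type.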